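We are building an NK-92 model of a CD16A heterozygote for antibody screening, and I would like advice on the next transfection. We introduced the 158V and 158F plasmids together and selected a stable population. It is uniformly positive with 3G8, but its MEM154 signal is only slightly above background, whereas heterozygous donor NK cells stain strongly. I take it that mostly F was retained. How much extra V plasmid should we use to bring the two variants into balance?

The usual move is to read low MEM154 as a shortage of V and add more, but even a V-only NK-92 transfectant can stain this weakly. The likely, though unproven, explanation is that transfectants display far less CD16A than donor cells. Your population could already be balanced or V-rich, and extra plasmid could make it a worse model.

Measure the mixture before changing it:

1. Prepare cDNA from the population and amplify a region spanning residues 48 and 158. Process parental NK-92 too, since it has endogenous FCGR3A, along with a control omitting reverse transcriptase.
2. Deep-sequence the product and calculate the V fraction as V reads divided by the sum of V and F reads. Equal plasmid input does not guarantee equal expression.
3. Add V only if that fraction is too low, and sequence again afterward. The fraction describes transcripts across the population, so recheck any clones you pick.

Follow total surface expression approximately with 3G8. Leave MEM154 out of the decision unless verified V and F transfectants of the same host, culture conditions and similar 3G8 brightness separate reproducibly.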